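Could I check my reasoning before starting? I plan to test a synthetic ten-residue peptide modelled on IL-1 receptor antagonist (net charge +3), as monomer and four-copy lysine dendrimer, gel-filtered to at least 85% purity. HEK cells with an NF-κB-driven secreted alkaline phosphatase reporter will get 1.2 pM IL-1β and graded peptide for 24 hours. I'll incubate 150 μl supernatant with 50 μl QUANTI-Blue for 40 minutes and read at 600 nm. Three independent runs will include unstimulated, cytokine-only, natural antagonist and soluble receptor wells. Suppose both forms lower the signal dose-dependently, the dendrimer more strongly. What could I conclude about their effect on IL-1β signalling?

My first question is whether anything besides weaker signalling could lower the colour. Cationic peptides can injure cells, and the dendrimer carries a charge of roughly +12. However, membrane damage usually also needs substantial hydrophobicity or high concentrations, and a +3 decapeptide is a poor candidate. With both forms active, I think toxicity is the less likely explanation, although I would check viability at the top dendrimer doses.

I also notice that peptide enters the detection reaction at three-quarters of its culture concentration. Still, such a peptide has no obvious means of inhibiting alkaline phosphatase, so I give that little weight.

Finally, each dendrimer carries four copies, so an advantage of up to fourfold per mole could simply reflect more peptide. I would compare potency per copy before crediting multivalency.

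I would conclude that both forms dose-dependently inhibit the IL-1β-induced NF-κB reporter response, most likely by reducing signalling, with the dendrimer more potent as dosed. Report half-maximal concentrations normalized between the unstimulated and cytokine-only wells. Claiming selective antagonism at the IL-1 receptor would additionally require binding or competition data and an unaffected response to another NF-κB stimulus.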